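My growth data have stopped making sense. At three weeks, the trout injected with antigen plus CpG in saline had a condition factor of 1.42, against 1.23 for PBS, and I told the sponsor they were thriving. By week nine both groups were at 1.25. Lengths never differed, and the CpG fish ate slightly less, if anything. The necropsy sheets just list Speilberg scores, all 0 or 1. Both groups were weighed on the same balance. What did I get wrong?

You probably read swelling as growth. At equal length, those fish were about 15% heavier without eating more, which points to fluid and possibly enlarged organs. CpG vaccines can cause transient abdominal fluid in trout, perhaps through systemic inflammation, so that is my best bet, with or without oedema or an enlarged spleen and liver. Low Speilberg scores describe adhesions and would miss this.

The other candidate is a weighing-day difference, such as unequal fasting, blotting or taring. Check the feeding log and plot the raw weights in weighing order, looking for a step or a single odd tank. Any photographs or fixed tissues may show swelling directly.

Next time, sample about ten equally fasted fish per group at weeks one, three and nine, adding a CpG-only group. Note distension before opening, and score pigment separately from adhesions. Record whole and gutted weight, abdominal fluid, and liver and spleen weights, and fix those organs plus head kidney to compare inflammation and fibrin deposits with controls. If the difference disappears on gutting, it was in the cavity. If it persists, measure muscle water content. Should swelling be confirmed, try a lower CpG dose.

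Tell the sponsor now that the early increase did not last and may have been a side effect, and that the low scores show only that adhesions were minimal.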